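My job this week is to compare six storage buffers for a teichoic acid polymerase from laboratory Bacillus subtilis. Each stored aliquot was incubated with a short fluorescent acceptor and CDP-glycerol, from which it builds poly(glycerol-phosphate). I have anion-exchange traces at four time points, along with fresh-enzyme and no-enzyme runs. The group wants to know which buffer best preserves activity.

Retention on anion exchange follows chain length when each added residue pushes the product in the same direction. That can break down when a polymerase alternates neutral galactose with glycerol-phosphate. The sugar moves short chains earlier, the charged unit moves them later, and several repeats can hide near the acceptor. For that kind of product I would need a high-percentage gel.

Here the only donor is CDP-glycerol, and the enzyme makes a homopolymer. Every addition brings another negative charge, with no neutral sugar to offset it. Products should elute progressively later, so the traces I already have will do the job.

I'll locate the acceptor using the no-enzyme run, integrate the later product peaks and divide their area by the total area of acceptor and products. Plotting that fraction against time gives me an initial rate of acceptor conversion for each buffer, provided I stay within the early linear region. Then I'll express the rates relative to fresh enzyme and rank the buffers, repeating any that are too close to call.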